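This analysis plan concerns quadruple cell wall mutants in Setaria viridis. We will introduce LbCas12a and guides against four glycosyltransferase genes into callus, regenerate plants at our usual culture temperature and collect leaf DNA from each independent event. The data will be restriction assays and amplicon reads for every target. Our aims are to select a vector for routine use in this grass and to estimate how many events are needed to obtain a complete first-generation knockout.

The lead candidate will carry tandem hammerhead-crRNA-HDV units, assembled by Golden Gate, in a maize ubiquitin cassette separate from the nuclease's strong Pol II cassette. In rice, near-complete biallelic editing depends on having both the dedicated cassette and ribozymes around every guide. We will not assume that array processing by Cas12a replaces those ribozymes, because an array flanked only at its ends can perform poorly under the same promoter.

That expectation derives from few guide sets in rice at 32 °C, and results elsewhere are mixed. We will therefore test the candidate against an end-flanked array, with matching spacers and at least 30 independent events per vector.

Each target will be scored as wild type, monoallelic, biallelic or chimeric, with sequencing confirming the digests. The primary outcome, f, is the number of events biallelic at all four targets divided by the number genotyped. Vectors will be ranked on f, since counting any edit would credit plants that retain working alleles. Production batches will contain at least ln(0.05)/ln(1-f) events, rounded up, for a 95% chance of one fully biallelic plant.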